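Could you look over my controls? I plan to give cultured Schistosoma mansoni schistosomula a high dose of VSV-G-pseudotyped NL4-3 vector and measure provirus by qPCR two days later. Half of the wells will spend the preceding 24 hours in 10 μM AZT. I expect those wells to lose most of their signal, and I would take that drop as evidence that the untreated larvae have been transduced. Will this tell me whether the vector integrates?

Expect no detectable drop. In intact schistosomula, AZT leaves the provirus signal undiminished even though sequencing of drug-free larvae shows integration. The cause is unknown, and your design could make a successful transduction look like a failure.

Replace the AZT wells with a heated control. Treat the vector with DNase, hold half at 65°C for two hours, and give matched doses. Measure early and late cDNA at 48 hours. The heated group should be near background, and if it is not, suspect plasmid carryover.

Heating can also block entry, so you still need to show that the DNA reached a chromosome. Preamplify between vector and host retrotransposons with two independent anchor sets, run vector qPCR, and divide by the copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.

Then sequence junctions, requiring the vector end and at least 30 uniquely mapped host bases. Count separately those where the long terminal repeat's final CA directly meets host DNA, which marks integrase activity. Claim integration when you have both these junctions and a heat-sensitive signal.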